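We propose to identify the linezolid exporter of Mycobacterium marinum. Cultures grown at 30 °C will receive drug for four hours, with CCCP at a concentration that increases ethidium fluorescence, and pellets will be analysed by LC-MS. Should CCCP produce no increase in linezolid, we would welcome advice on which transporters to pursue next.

Any shortlist drawn from that outcome would rest on a blocker verified with a stand-in. Such verification cannot guarantee a response from the molecule of interest, so a negative eliminates little.

Ethidium is the stand-in here, and the danger is a premature turn to ATP-driven exporters. In M. abscessus, CCCP can raise the dye but not linezolid even though genetics points to a proton-driven family. This is unexplained, and may or may not extend to M. marinum.

The fallback should therefore retain proton-driven candidates. Select across families, ideally by a transposon screen under partial inhibition, and knock down each hit for long enough to deplete the protein in this slower-growing species. Measure linezolid in live cells and in cells fixed for one hour with 4% paraformaldehyde, each against its undepleted control. Pursue genes whose depletion raises accumulation only in live cells, and require reversal by active protein but not by a comparably expressed inactive mutant.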